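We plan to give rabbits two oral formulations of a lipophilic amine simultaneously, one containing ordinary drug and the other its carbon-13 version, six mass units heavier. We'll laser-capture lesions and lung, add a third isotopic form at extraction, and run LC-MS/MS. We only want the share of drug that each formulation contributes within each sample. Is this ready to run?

Best answer: Isotopic overlap is the usual objection, but six mass units is ample for a typical small amine.

Your internal standard does arrive after much of the handling, so earlier losses are invisible. That distorts a ratio when its numerator and denominator lose different fractions. Microdissected lesions and lung can do just that, probably through degradation or incomplete extraction, which is why ranking them calls for homogenates from the same animals.

Your numerator and denominator, however, are chemically equivalent molecules, dosed together and sitting in the same scrap of tissue. If a lesion sample loses nine tenths of one, it loses nine tenths of the other, and their shares stay put. Run it as planned, and report the two proportions for each sample.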